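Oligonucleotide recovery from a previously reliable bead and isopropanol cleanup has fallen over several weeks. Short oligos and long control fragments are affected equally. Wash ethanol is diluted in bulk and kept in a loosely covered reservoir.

The wash ethanol has most likely become too dilute. Ethanol evaporates preferentially from a loosely covered reservoir, and the increasingly watery wash elutes DNA from the beads. That fits a gradual decline across sizes, whereas weaker binding usually costs you short fragments first.

Make fresh 80% ethanol from a tightly sealed stock, measuring the ethanol and water separately, or use your protocol's concentration if higher. Split one control sample and compare old and fresh washes in duplicate, keeping everything else identical and saving the binding supernatants. If fresh ethanol restores recovery, empty the reservoir rather than topping it up. From then on, prepare it daily, keep it capped and pour it just before use.

If both recover poorly, suspect the beads next. Repeated pipetting from a poorly mixed bottle changes their concentration, and freezing damages them. Compare with a fresh, fully resuspended aliquot at room temperature, using fresh isopropanol. DNA left in the binding supernatant confirms a binding problem and can be rescued by precipitation.

If binding is fine, try a second elution for five minutes at 37 °C. Substantial extra DNA suggests overdrying, so elute as soon as the pellet loses its shine. Measure untreated input alongside these tests, since a drifting assay or control stock can also mimic falling recovery.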